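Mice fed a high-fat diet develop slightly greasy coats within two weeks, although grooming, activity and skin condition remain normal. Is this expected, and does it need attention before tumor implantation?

Yes, this is expected, and you can go ahead with implantation. High-fat pellets are soft and oily, so fat rubs onto the fur and spreads during grooming.

A little housekeeping helps:

- Replace the food about twice a week and avoid overfilling the hopper, which limits crumbs and rancidity.
- Change bedding more often if it gets oily, but don't bathe the mice.
- Clip the implantation site and clean it with your usual skin prep, especially if using tissue adhesive, which sticks poorly to grease.

Ask the vet to look if you later see persistent scratching, redness or sores, particularly in C57BL/6 mice, which are prone to ulcerative dermatitis. Note the greasy coats on the cage cards now so nobody mistakes them for tumor-related decline.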